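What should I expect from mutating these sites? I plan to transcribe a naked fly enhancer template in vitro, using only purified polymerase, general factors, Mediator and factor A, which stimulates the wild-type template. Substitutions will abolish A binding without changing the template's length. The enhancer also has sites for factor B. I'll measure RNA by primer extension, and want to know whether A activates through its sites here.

Best answer: People will ask about disturbed spacing, but your substitutions preserve it.

The subtler issue is that you are judging a part by removing it while its neighbours stay. If something left behind is inhibitory, a dispensable part can look essential, or a useful one useless. Deleting a real binding domain from talin can even increase partner recovery, possibly by exposing other sites. In embryos, mutating A sites can erase expression merely by freeing B to repress, so you would normally withhold both labels until you had mutated both sets.

That requires a repressor to be present, though. Your reaction contains no B and no extract to supply any, so the B sites are empty. Expect stimulation to fall toward the basal level if A works through the mutated sites. Run both templates with and without A, and read that loss as activation in this reaction. You need no double mutant.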